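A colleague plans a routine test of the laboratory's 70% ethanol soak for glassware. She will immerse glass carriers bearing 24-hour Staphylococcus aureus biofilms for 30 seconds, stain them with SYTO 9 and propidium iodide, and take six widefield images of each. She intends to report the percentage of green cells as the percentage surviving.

This plan may overstate survival. Ethanol can leave many staphylococci as hollow green rings, which are probably damaged but resemble live cells in widefield images. As labs' results are mixed, she should check her own by imaging untreated, soaked and ethanol-killed biofilms finely enough to see cell interiors, and plating matched carriers. Rings should get their own count. If they increase as colonies decrease, she should try scoring them as damaged, dividing only filled green cells without red by all cells. Her verdict on the soak should rest on the colony counts.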